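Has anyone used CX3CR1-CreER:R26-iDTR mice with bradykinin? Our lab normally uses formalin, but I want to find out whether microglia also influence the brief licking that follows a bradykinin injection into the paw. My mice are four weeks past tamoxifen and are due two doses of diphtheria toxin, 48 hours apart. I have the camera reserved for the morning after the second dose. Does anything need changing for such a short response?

Change the camera booking. With the second dose as day 0, inject bradykinin and film on day 3.

However brief the response, its signals travel through sensory neurons whose cell bodies sit among dorsal root ganglion macrophages. Those macrophages can enhance pain, and your four-week interval will not save them from the toxin. Less licking the next morning could therefore reflect their loss, microglial loss or both. They are back to normal numbers on day 3, whereas spinal microglia stay mostly depleted through day 4.

Harvest the filmed mice immediately. Label dorsal horn and lumbar ganglia for Iba1 and paw skin for F4/80, then compare densities with toxin-treated controls. Call the depletion selective only if ganglia and skin match controls while the cord remains depleted. Adding a formalin group and finding only phase two reduced would not settle this, because macrophage loss can look identical.

Short bradykinin responses suit this window, but the timing has little independent confirmation. Check it with counts before toxin and on days 2–4, and remember that restored numbers do not guarantee restored function.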